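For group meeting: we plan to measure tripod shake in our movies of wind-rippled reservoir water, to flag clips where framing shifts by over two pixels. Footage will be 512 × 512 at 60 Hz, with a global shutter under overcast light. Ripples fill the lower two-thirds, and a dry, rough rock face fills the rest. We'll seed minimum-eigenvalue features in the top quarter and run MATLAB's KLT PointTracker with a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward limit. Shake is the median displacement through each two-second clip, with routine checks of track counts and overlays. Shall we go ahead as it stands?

The obvious worry is the water, because a tracker will follow ripples and report their travel as camera motion. Our seeds, though, stop at row 128, while the rock continues to about row 170. A 31-pixel window reaches only 15 pixels from its centre, so at full resolution every patch sits entirely on stationary ground, with room to spare for shifts of a few pixels.

The pyramid makes that margin less obvious. With three levels, the coarsest image is reduced fourfold, and the window reaches about 60 original pixels each way. Our lowest seeds will therefore include a thin strip of water at that level. However, it only supplies a starting estimate, which is refined at two finer levels where the windows contain rock alone. Seeds above roughly row 110 avoid the strip anyway, and a few disturbed tracks would have to pass the forward-backward limit and then outvote the rest to corrupt the median.

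Could the rock itself appear to move? Sunlight reflected from ripples can throw travelling patterns onto a bank, and a wet surface can glint, either of which might bias many tracks together. We have overcast light and a dry face, so neither has much opportunity. The roughness should provide corners in abundance, and the global shutter means vibration will not displace the top rows differently from the bottom ones through readout timing.

That leaves accumulated drift over 120 frames. The quarter-pixel limit applies to each step and does not bound the total error, but a rigid, textured target with steady illumination barely changes appearance in two seconds. Drift in the median should stay well below our two-pixel threshold. A jolt violent enough to lose the points would show up in the track counts and overlays we already intend to inspect.

None of these gives us a reason to alter the method, and we can be quite confident it will flag the right clips. Let's go ahead as it stands.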